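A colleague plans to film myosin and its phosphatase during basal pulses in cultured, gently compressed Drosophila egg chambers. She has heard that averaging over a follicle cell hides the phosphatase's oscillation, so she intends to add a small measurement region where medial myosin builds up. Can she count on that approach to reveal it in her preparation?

Yes. In this preparation, both the catalytic and regulatory subunits cycle at the myosin patch, sharing its period and following by about a minute, while their basal means stay nearly level. A small medial region shows that cycle. Compensating losses around the patch are the likeliest reason for the level mean, but her measurement works even if the protein comes from the cytoplasm instead. She should go ahead, anchoring the region to the cell, trying a few sizes, plotting it against the whole-outline mean, and taking her timing from the region.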